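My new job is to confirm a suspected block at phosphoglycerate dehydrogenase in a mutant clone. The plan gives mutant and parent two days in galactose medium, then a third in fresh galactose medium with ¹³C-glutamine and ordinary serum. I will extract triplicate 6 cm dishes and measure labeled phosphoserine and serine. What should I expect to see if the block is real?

I would like to predict a tall bar for the parent and a short one for the mutant. But that assumes that something the cells consume heavily must also supply this particular pathway. When a tracer hardly reaches the point just above a block, little label emerges below it whether the route is open or shut.

For me that point is 3-phosphoglycerate, and glutamine labels it poorly. Fresh serum will dilute the tracer further. So I expect two short bars, perhaps with the mutant's a little lower, and I might dismiss a real block as unconvincing. Waiting another day or two won't cure that.

Nothing obliges me to trace with what the cells were raised on. A defect that has developed over three days can persist through minutes of glucose. I will leave the cultures in unlabeled galactose for 72 hours, spike concentrated [U-¹³C₆]glucose straight into that medium at a low, piloted dose, and quench separate triplicates at 10 and 30 minutes. Now a real block should give strong, similar M+3 labeling of 3-phosphoglycerate in both lines, with clearly less in the mutant's phosphoserine and serine. I will rely on the earlier time if phosphoserine plateaus, and the later one if medium serine dilutes the signal.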